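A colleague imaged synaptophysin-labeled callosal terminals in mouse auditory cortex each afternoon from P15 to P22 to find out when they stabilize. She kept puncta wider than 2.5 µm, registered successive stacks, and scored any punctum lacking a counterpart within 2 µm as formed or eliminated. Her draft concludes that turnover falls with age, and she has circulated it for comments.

This analysis cannot establish that conclusion. Even large developing puncta move, divide and fuse over minutes, and any that slips beyond 2 µm can be counted as both eliminated and formed. Turnover is therefore overstated by an unknown amount. Because travel lessens with age, the decline could simply reflect puncta settling down.

She should replace the turnover figure with net density change, 100 × (D₂ − D₁)/D₁, where D counts puncta of all sizes per volume. To examine individual behavior, she needs movies at each age, with stacks 30 seconds apart for up to 30 minutes.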